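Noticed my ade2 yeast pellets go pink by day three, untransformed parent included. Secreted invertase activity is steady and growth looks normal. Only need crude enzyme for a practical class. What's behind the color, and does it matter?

The pink comes from the ade2 mutation itself, and it doesn't matter for your class. Ade2 is an enzyme of adenine biosynthesis, and when the cells have used up the adenine in the medium, they switch on that pathway and accumulate the intermediate just before the block. This ends up as a red pigment in the vacuole. It typically appears after a few days in well-aerated cultures, which fits your timing and explains why the parent does it too.

With normal growth and steady invertase activity, I'd carry on as you are. The pigment stays largely inside the cells, so spin them down and use your usual enzyme fraction. If a preparation does pick up a tint, a boiled-enzyme blank will correct for it in a colorimetric assay.

If you'd prefer cream-colored pellets, add adenine at about 40 to 100 mg/L when you make up the medium, using the upper end for long cultures. Even YPD often runs short of it. Otherwise, the color makes a nice example of a blocked metabolic pathway to show the students.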